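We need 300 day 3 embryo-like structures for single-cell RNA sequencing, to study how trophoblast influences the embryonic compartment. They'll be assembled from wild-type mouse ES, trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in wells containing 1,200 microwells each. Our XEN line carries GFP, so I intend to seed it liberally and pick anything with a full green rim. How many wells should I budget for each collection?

Budget three wells, each with 5,000–6,000 XEN, 6,000–7,000 ES and 15,000–19,000 TS cells, and pick for ES–TS contact as well as the rim. At roughly one correct structure in seven, a well supplies about 170, so three leave room for handling losses.

Liberal seeding could undermine both that estimate and your sequencing. When overabundant, XEN can form a complete shell around ES with TS left out. Those structures would have your green rim, yet their ES cells would lack the trophoblast contact you want to study. After dissociation, you couldn't see which had it.

Run a pilot first, because this effect differs between labs and the dose that makes it common is uncertain. Compare five and ten XEN cells per microwell at fixed ES and TS numbers, three times. On days 1 and 3, stain for Oct4, Tfap2c and Gata4 and assess about 100 structures per dose for exclusion, coverage and correct form. Add live ES and TS labels for picking.

Collect at five unless ten dependably improves correct form without more exclusion, and set the final well count from your pilot yield.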